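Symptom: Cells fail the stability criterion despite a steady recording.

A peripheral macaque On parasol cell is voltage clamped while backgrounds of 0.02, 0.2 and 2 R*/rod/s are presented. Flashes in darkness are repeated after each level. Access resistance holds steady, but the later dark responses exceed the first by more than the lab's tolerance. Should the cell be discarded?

Do not reject it on that evidence alone. Darkness suppresses weak responses, and earlier light appears to loosen this suppression without appreciable bleaching. A healthy cell can therefore return with larger dark responses. Recovery time is poorly known, so a short wait is no dependable fix.

In future recordings, finish the dark measurements before any background. Then deliver a fixed flash on about 0.05 R*/rod/s, where weak responses are linear, and repeat this after each test level. Discard stretches where those responses shift persistently beyond their trial-to-trial uncertainty.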